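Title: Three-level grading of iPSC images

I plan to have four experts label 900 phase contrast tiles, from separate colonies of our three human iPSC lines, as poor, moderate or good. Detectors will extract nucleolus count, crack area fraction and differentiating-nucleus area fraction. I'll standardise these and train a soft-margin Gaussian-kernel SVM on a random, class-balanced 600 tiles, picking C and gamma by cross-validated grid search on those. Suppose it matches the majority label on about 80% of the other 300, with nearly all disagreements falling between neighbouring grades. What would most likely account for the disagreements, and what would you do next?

The telling detail is that nearly all the disagreements fall between neighbouring grades. Colony quality varies continuously, so a tile near the boundary between moderate and good can reasonably receive either label. The likeliest explanation is borderline tiles and variation in where experts draw the lines, with some contribution from detector error and morphology that three features miss.

A Gaussian-kernel SVM can overfit, but that is unlikely to explain much here. Six hundred examples are plenty for three features, C and gamma are chosen by cross-validation within the training set, and the 80% comes from 300 unseen tiles from separate colonies. Any cost of overfitting is already included in that figure. It is a fair estimate for these lines and imaging conditions, with a 95% interval of roughly 75 to 85%.

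Next, I would measure how well the experts agree. Compare each expert with the consensus of the other three, and score the SVM against those same consensuses, using percentage agreement and weighted kappa. Then check whether its disagreements concentrate on tiles with split votes, using a fixed rule for ties.

If the SVM performs about as well as an individual expert, use it and send borderline tiles for review, since further gains will depend mainly on clearer grading criteria. If it often misses tiles graded unanimously, inspect those for detector failures or a missing feature.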